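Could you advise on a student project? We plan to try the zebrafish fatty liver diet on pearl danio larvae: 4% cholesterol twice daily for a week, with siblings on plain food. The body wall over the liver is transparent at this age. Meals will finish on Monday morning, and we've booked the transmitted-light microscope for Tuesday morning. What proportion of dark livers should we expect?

With a new species most people would worry about pigment obscuring the liver, but your transparent body wall settles that. I'd look instead at how little the animals will have been challenged when you judge them. Responses that take some adversity to draw out are easily recorded as missing. Dormant darkling beetles, for instance, may make no attempt to fly when thrown into the air, but leave a wet tile ringed by water on the wing, probably because escape now matters to them.

For your larvae, the equivalent of the wet tile may be going hungry. I can't give you a percentage for pearl danios, but I suspect that Tuesday's count will be low, making the species seem a poorer model than it is.

In zebrafish, on limited evidence, a one-day fast leaves about a quarter of responders looking normal, little better than no fast. Two days brings out nearly all of them, perhaps as fat moves in from other tissues. So book Wednesday as well. Transfer both groups to clean water without food on Monday, keep some in separate wells, and image those on all three mornings. Check that controls stay clear, and stain a few with Oil Red O. Plan your main count for 48 hours, provided that this separates the diets best.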